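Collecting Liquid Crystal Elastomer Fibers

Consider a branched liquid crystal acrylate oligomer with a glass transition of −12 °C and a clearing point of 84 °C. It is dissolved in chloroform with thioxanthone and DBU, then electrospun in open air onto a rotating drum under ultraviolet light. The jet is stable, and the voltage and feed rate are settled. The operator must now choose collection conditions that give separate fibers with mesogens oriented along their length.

Warm the drum surface to about 50 °C with an infrared lamp, staying below the uncured oligomer's clearing point. Although a cool drum would slow flow, these soft fibers keep merging and relaxing until they crosslink. Moderate heat apparently speeds gelation more than it speeds that damage, probably through faster propagation, more mobile chain ends and weaker oxygen inhibition. The evidence is limited and qualitative, so treat 50 °C as a starting value. Collect heated and unheated mats, wash both in dichloromethane, and compare shape by electron microscopy and alignment by polarized microscopy.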